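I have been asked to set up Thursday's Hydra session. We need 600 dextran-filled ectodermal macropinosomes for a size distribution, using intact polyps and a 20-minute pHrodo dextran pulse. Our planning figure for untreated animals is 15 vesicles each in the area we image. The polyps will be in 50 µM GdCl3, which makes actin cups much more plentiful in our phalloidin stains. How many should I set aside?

I need vesicles, and those stains show only cups. Cups that stall or abort can accumulate without enclosing anything. In intact Hydra, this dose gives no detectable increase in filled macropinosomes after such a pulse, although the evidence is limited and a modest change remains possible. So I will use the untreated yield and set aside 600/15 = 40 polyps. Halving that for an assumed doubling would leave me about 300 vesicles short. I will check the first batch's yield, and reduce numbers only if parallel dextran pulses show a gain over controls.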